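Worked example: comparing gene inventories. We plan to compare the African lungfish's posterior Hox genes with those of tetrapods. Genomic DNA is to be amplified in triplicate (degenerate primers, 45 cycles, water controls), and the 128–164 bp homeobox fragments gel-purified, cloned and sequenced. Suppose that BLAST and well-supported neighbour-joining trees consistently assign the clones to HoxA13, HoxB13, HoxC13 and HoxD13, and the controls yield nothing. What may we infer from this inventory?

A cloned PCR product shows that a matching stretch of DNA was present in the template. The question is whether anything other than four retained genes could produce four distinct, consistently assigned homeoboxes.

One candidate is a pseudogene. A HoxD13 disabled outside the amplified region would still amplify, so a lost gene could appear to be retained. However, a dead gene accumulates substitutions, stops and frameshifts throughout its length, and eventually ceases to amplify or group cleanly. Lungfish and tetrapods separated roughly 400 million years ago, so an ancient loss should have left either no product or a visibly decayed one. To mislead, the inactivation would have to be recent enough to spare the homeobox, in a developmental gene that had been maintained for nearly all of that time. This is possible but unlikely, and nothing here suggests it. Translating the fragments would reveal any obvious decay.

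The other candidate is foreign DNA, since 45 cycles can amplify traces and a human HoxD13 fragment would also group with HoxD13. The empty water controls argue against contaminated reagents. Contamination of the DNA extract itself would appear in the BLAST results as near identity to a human or other laboratory sequence, whereas true lungfish orthologues should differ at many synonymous sites. It is therefore unlikely to pass unnoticed. If a gene were truly absent, the expected result would be only three groups of clones, with alleles falling together within them.

The reasonable inference is that the African lungfish retains all four group 13 paralogues, HoxA13, HoxB13, HoxC13 and HoxD13, matching the standard tetrapod complement and consistent with their presence in the common ancestor. The origin of limbs therefore did not require an additional group 13 gene. The inventory does not establish expression or function, and posterior genes that were not recovered, such as Hox14, cannot be declared absent, because degenerate primers can miss them.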